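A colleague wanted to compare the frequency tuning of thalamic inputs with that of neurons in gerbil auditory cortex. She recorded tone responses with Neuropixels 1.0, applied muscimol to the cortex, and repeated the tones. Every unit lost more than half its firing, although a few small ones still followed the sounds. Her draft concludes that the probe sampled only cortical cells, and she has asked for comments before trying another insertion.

The conclusion does not follow, because even a thalamic axon may shed some 80% of its activity when cortex is inactivated. The small units that still follow tones are her best leads.

She should first ask whether the cells surrounding each one went practically quiet. If so, and its spike shape held, she should compare its remaining rate and its post-drug/pre-drug ratio with theirs. Keeping a fifth while neighbors keep a few percent is suggestive, though no cutoff is established.

Next she should average the raw spike-band traces on every channel, including those of clusters discarded as small or multipeaked. With the display clipped around 5 µV, an axon shows a sharp spike and then a slower peak that outlasts 1 ms and covers over 10 channels. Units meeting both criteria are putative inputs, while those meeting one stay unlabeled. Confirmation requires their leftover spikes to disappear when the medial geniculate body is silenced.

These expectations come from mouse visual cortex, and agreement between groups is uneven. She should use that silencing to learn whether they transfer to gerbils.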